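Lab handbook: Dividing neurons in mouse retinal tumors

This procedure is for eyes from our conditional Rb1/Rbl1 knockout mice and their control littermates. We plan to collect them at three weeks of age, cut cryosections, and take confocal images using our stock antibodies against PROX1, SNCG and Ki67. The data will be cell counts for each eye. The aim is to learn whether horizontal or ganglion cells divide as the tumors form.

Most people would begin by scoring every PROX1+Ki67+ or SNCG+Ki67+ cell as a dividing neuron. In human RB1-null retinal organoids, that rule also captures proliferating cone precursors, which express both lineage markers. Whether our mice share this overlap needs a short pilot.

1. Take a few mutant and age-matched control sections, since marker expression changes during development.
2. Stain each for nuclei, Ki67, PROX1 or SNCG, and a cone marker. They must share a section because neighboring slices cannot establish one cell's identity.
3. Confirm that the cone marker labels cones and spares control ganglion and horizontal cells, or you could discard real neurons. Try RXRγ, then CRX or OTX2 if it fails.
4. Score overlap in z-stacks, so that stacked cells are not merged.
5. Choose the panel. If overlap is common, keep the cone marker on all counting sections and record cone-positive cells apart from candidate neurons. If it is rare, use the stock panel, but check cycling cells for VSX2 and list the positive ones as likely progenitors.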